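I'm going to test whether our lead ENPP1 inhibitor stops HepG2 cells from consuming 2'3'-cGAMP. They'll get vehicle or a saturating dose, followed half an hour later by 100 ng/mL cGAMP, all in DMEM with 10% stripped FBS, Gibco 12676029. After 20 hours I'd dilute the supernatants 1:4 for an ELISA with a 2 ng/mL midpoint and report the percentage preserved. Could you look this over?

A quick run at 1:4 could understate protection by pushing treated samples off the curve. Fully inhibited HepG2 cells leave nearly all that cGAMP intact overnight in this serum, so you'd be loading roughly 25 ng/mL. Try 1:50 first, adding 1:4 for vehicle wells, where ENPP1 still degrades it.

Beforehand, run the same incubation in replicate without cells or compound, with and without serum. Switch lots if only the serum wells lose cGAMP. If both match their starting values within scatter, keep your medium and add no extra inhibitor as a preservative.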